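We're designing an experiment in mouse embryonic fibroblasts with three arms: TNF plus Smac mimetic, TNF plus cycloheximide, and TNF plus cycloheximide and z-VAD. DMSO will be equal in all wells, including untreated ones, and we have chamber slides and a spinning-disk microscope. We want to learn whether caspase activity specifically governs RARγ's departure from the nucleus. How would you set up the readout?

With the solvent matched throughout, vehicle effects needn't detain us. The difficulty is that your variable changes how the cell dies, while your conclusion concerns a single protein. Switching the manner of death may change what the nucleus retains in general, so a shift can depend entirely on one drug without being specifically controlled by its target.

Here z-VAD is that drug. TNF plus cycloheximide doesn't release RARγ, and adding z-VAD does, which invites the conclusion that caspases specifically hold it back. But that mixture releases RARα as well, through a process that remains unexplained. TNF plus Smac mimetic, by contrast, releases RARγ and leaves RARα in place. Watching RARγ alone would make these look like one regulated event.

Build the readout around both receptors, in all three arms and the untreated wells, since the imaging behind this pattern is limited and your fibroblasts need their own test. Immunostain them in the same way at, say, one, two and four hours, making sure that some samples precede rupture. Measure the proportion of each receptor's background-corrected signal that is cytoplasmic, judge it against untreated variation, and verify by fractionation. Where both shift, report that release isn't specific to RARγ. Where RARγ shifts alone, try each ingredient by itself, then use inhibitors and genetics before naming a pathway.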